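What does a genetic driver actually label? In fly larvae, VGAT-Gal4 is meant to target neurons that release GABA, yet it also reaches insulin-producing cells, whose effects on growth could be assigned to the wrong neurons. Drivers act wherever they are expressed, including in cells that nobody thought to examine.

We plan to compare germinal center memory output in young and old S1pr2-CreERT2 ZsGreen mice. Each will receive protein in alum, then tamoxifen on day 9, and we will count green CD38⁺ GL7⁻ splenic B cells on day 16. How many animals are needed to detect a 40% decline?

Any power calculation assumes that the driver selects only its target, since additional cells dilute a change. The counterparts of the insulin-producing cells are activated B cells that become memory outside germinal centers. If they supply half the count and stay constant, a 40% decline appears as 20%, and may be missed.

S1pr2-CreERT2 can label that many, although reports conflict, so measure the mixture in a pilot at both ages. Postponing tamoxifen does not remove them, isotype gates lose true descendants, and antigen bait can enrich the wrong cells.

Whereas the fly cells can be excluded genetically, these are separated by how often they divided. Add Vav-tTA and tetO-H2B-mCherry, and give doxycycline on days 6–12 so that division dilutes the red signal. Count green, mCherry-low memory cells, using each animal's germinal center and follicular cells as low and high references. Calculate group size from the mean and variance of that count.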